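When does a negative result describe only the harvest? Consider mouse gut stimulated overnight in a dish. Its villi, the fine projections of the lining, fall off and can take all the detectable gene response with them. Lifting out the tissue collects the portion that stayed quiet.

Cultures of the adrenal tumour pheochromocytoma pose a related problem. Organoids develop outside the gel in which the cells were seeded, so collecting the gel alone understates the well's yield. Both procedures exclude a distinctive population and then attribute its absence to the whole sample.

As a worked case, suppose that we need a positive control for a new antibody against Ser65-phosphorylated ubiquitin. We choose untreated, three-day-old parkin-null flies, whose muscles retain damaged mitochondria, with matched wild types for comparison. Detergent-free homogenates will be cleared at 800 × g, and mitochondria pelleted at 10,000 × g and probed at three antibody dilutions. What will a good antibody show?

These spins are designed to gather ordinary mitochondria, which correspond to the gut wall and the gel. The antigen lies on swollen, disrupted ones, the counterparts of the villi and outlying organoids. They probably sediment with debris or break into slowly settling fragments, although neither route is established. Even an excellent antibody will therefore show little elevation in the mutant, and might be rejected.

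Prepare this control as whole-animal detergent lysate. Villi and organoids can be located and collected separately, but here the dependable course is to dissolve the membranes first. Disrupt 5–20 flies with ceramic beads in 180 µL of cold RIPA buffer plus protease and phosphatase inhibitors. After ten minutes on ice and two clearing spins at 21,000 × g, load 30 µg. A good antibody should give a strong parkin-null signal that is absent from Pink1-null lysate.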